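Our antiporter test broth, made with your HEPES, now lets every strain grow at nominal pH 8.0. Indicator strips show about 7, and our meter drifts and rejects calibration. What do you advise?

The broth is most likely really near pH 7, where antiporter mutants can grow without complementation. Strips are approximate, but they agree with your cultures, and a meter that rejects calibration cannot be trusted to have set pH 8.0. Set this batch aside and remake it using a working meter.

The quickest check is to measure uninoculated broth on a borrowed meter calibrated with fresh pH 7 and 10 standards. Try those standards on your own meter too, since old ones can cause rejected calibrations. Drift usually points to a fouled, dry or ageing electrode, so clean it, top up the electrolyte if it is refillable, and soak it overnight in storage solution. Replace it if it still drifts or the slope falls outside roughly 95 to 105%. If a good electrode also fails, the meter needs service.

Check the HEPES label against your recipe as well. The free acid needs substantial base, while the sodium salt adds sodium that affects the assay. I'd use 50 to 100 mM free acid, adjust the complete broth at growth temperature with KOH (or Tris base for a potassium antiport test), filter sterilise and recheck an aliquot. Broth adjusted at room temperature drops about 0.15 to 0.2 units at 37°C, and more with Tris. If you cannot borrow a meter, about 0.8 mol KOH or 1.4 mol Tris base per mol of free acid gives a stock near pH 8, though the broth will need further adjustment against narrow-range strips and is only good for a pilot.

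If fresh broth reads 8.0 but falls during growth, metabolism is overwhelming the buffer. Omit glucose, reduce the inoculum, or switch to TAPS or Bis-Tris propane if you also want to test higher pH.

Before repeating the full experiment, test empty vector and a known positive at pH 7 and 8. Should the vector strain still grow at a verified 8.0, check the salts. A sodium test needs its selective NaCl, whereas a potassium test in antiporter-deficient E. coli may separate better without added KCl, which helps the host itself tolerate alkali. Then return to frozen stock to exclude suppressors or contamination.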